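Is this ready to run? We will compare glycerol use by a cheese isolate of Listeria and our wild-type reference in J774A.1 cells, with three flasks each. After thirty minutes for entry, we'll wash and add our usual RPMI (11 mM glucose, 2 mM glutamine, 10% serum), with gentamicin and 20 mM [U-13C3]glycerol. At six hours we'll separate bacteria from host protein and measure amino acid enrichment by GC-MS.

Look at what else the host is eating while it is supposed to be relaying your tracer. A cell well supplied with its first-choice nutrient may stop importing substitutes, and then the assay reports on the host's preferences before the microbe has had any say.

Your macrophages will have plenty of glucose. As little as 2.5 mM can prevent glycerol from labelling either J774A.1 or Listeria amino acids, probably by inhibiting entry into the host, so expect 11 mM to fail too. The flasks would look fine, both strains would read as non-users, and any difference between them would be lost.

Change the medium before you start. Grow the cells in your usual RPMI, but wash at infection and move them to glucose-free RPMI with 20 mM labelled glycerol and 2 mM glutamine. Make up the gentamicin medium the same way. I would also use dialysed serum, as a reasonable but untested precaution. Keep your six-hour harvest, since the cells tolerate withdrawal only briefly, and add a glucose-fed infection for comparing viability and bacterial counts.

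Interpret a negative for the cheese isolate only if the host and the reference bacteria are labelled. If everything is blank, call the run uninformative and look for remaining glucose before repeating it.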